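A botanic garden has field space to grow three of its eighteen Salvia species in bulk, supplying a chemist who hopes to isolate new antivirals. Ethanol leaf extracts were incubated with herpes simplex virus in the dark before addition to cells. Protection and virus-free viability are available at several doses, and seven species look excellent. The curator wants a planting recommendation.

**Why not plant the top scorers?**

Traces of pheophorbide A, a common chlorophyll breakdown product, could explain their entire protection, even after dark incubation.

**What should decide instead?**

Quantify the pigment by HPLC and measure its pure dose-response curve, P, in the same assay. At non-toxic doses where P is unsaturated, calculate measured protection − P(dose × pigment mass fraction). Plant strongly protective species with the largest excess beyond uncertainty.

**Does that guarantee novelty?**

No, tannins could also produce excess. Laboratories' results are mixed, too, so check the pigment's potency locally before planting.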